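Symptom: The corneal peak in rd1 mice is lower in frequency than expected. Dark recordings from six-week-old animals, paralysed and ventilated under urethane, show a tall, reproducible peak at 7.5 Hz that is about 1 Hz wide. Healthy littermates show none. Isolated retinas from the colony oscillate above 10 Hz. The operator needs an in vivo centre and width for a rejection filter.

Likely cause: Urethane slows this rhythm and narrows its peak by about 4 Hz. The signal is retinal, so it passes the healthy-control check, but a filter fitted to it will be too low and too narrow. Adjusting the ventilator or dropping the paralytic will not correct the shift.

Remedy: Repeat in new animals with intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg), giving 10% ketamine top-ups before an hour passes. Before using paralysis, establish that schedule in unparalysed mice. Secure surgical anaesthesia and ventilation first, then monitor heart rate throughout and supplement at any arousal. Do not add diazepam, which nearly abolishes the rhythm.

Refit the averaged log spectra as background plus Gaussians, taking width as 2.355 standard deviations. Expect a shorter peak at 10-15 Hz, about 5 Hz wide. Set the filter on the median centre and broaden it to cover the variation between mice, excluding all urethane data.

Verification: Confirm that the peak tracks neither pulse nor breathing. These values rest on few animals, all anaesthetised, so leave the filter adjustable.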